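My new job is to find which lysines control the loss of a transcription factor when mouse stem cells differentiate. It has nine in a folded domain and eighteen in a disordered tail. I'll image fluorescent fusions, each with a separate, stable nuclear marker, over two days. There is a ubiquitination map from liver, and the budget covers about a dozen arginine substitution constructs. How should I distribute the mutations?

Mistaking a cell that has drifted out of focus for one that has degraded the protein isn't a serious risk, since the nuclear marker would fade too. The harder matter is the temptation to save constructs by pooling changes and following up only the pools that work. Such a search relies on a hit staying visible whatever accompanies it. But the accompanying changes all sit in the same molecule, and may cause its loss in some other way.

I know of this in a plant linker histone, where a stabilising substitution can be hidden by replacing the other lysines of its folded domain. Perhaps the protein becomes less stable, though that is unproven. I can't assume my factor does likewise. If it does, a nine-site mutant would fade during differentiation, and I would waste the remaining budget on the tail.

I won't let a negative block rule out a domain, then. I'll rank sites using the liver map, which is useful even though the tissue differs, and make the top four as singles and as one set, keeping changes in the fold to a minimum. A tail block is probably safer and can have one slot. I'll compare all of them with wild type for abundance in undifferentiated cells, before any loss begins. If the set persists, I'll test the suspected site alone against the remaining sites together. If the singles all fail, the spare constructs go to small combinations, in case the lysines substitute for one another.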